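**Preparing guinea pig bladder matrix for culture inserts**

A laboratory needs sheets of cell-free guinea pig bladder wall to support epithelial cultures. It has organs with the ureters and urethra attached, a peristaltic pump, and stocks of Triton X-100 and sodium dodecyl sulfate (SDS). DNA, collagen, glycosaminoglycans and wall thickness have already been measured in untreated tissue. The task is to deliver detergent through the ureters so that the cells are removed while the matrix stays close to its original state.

The most important choice is the outlet. Leaving the organ whole seems sensible, because inflation ought to drive detergent into the wall. Yet a rat bladder that fills and empties through the urethra retains two to three times more DNA than one drained through a cut apex. It also thins and loses half or more of its collagen and glycosaminoglycans. Stretching and slow clearance of released DNA are the suspected causes, although neither is confirmed.

The evidence is limited to rats at one flow rate, so treat this rat procedure as a pilot for guinea pig tissue.

1. Freeze the bladder, with both ureters, at −80°C for at least 24 hours. Thaw it at room temperature.
2. **Cut off the apex so that fluid can leave freely.**
3. Connect both ureters to the pump with 26-gauge needles, adjusting the size if the fit requires it.
4. Start at 3 ml/min. If the organ swells or fluid pools, clear or enlarge the opening.
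5. Perfuse 1% Triton X-100 for 6 hours, deionized water for 1 hour, and 1% SDS for 2 hours.
6. Rinse with deionized water for 24 hours.
7. Repeat the baseline measurements and stain sections with DAPI. Aim for no visible nuclear material, with matrix content and thickness near native values.
8. Measure the water fraction and calculate dry-weight DNA as wet-weight DNA divided by (1 − water fraction). If it exceeds 50 ng/mg, consider a nuclease step.
9. Test a scaffold extract for cytotoxicity before adding cells.

A thin wall that still contains nuclear material calls for a drainage check before any extra detergent. Once drainage is free, settle on the shortest SDS exposure that clears the nuclei. If a later project requires a closed organ, another route of free drainage will need to be validated.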